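How much can happen before anyone takes a sample? I've been reading about silenced yeast chromatin, which strongly blocks an induced T7 polymerase at two hours. With continuous induction, much of that protection disappears, possibly because the enzyme exploits fleeting openings. A late reading badly undersells the original block.

Transfusion has a faster version. Human red cells begin leaving an immunodeficient mouse's blood before the five-minute bleed, so using that as the baseline hides the first losses and flatters survival. The biology differs, but both systems move on while nobody is watching.

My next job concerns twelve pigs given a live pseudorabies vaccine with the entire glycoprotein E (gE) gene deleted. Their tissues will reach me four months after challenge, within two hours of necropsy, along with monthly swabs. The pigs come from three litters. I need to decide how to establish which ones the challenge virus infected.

My unwatched interval lasts months, ample time for an early event to fade. A short infection corresponds to the initial block in yeast, or to the cells gone before the bleed. If immunity pushed the virus below detection, PCR alone would make me count too many pigs as completely protected. And whereas those experiments can be sampled earlier, my date is fixed, so I need something that outlasts detectable virus.

In macaques given nef-deleted SIV, the missing protein offers this: Nef staining and Nef-specific T cells can occur despite negative PCR, probably reflecting controlled infection. That evidence is thin, and gE needs its own check against vaccine-only and known infected pigs.

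Alongside strain-specific PCR, I'll stain tonsil for gE and score it blind. I'll test live draining node cells against gE peptides even where staining is negative, since memory can outlast antigen. If the controls separate, I'll report three groups: overt infection, traces only, and no evidence of infection.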